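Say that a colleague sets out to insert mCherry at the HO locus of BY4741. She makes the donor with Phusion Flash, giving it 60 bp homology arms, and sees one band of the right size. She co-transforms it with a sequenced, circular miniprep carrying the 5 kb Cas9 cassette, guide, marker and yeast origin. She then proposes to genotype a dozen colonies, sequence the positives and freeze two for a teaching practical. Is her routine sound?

Her routine is sound. Phusion Flash becomes a concern in yeast editing when it is used to amplify the Cas9 cassette as one of several fragments that the cells must join into a plasmid. That fragment assembles poorly, and a plasmid with only some of its parts can still carry a cell through selection, leaving an unedited colony.

Here Cas9 arrives on a finished, sequenced circle along with the guide and marker. The cells have no plasmid to assemble, so there is no assembly step at which Cas9 could be left out. Her only transformed PCR product is the donor, and Phusion Flash is a workable enzyme for donors. She has no reason to change polymerase or add a test of fragment ends.

The screen she proposes answers the remaining question, which is whether a given colony has mCherry in the right place. She should run colony PCR across both genomic junctions, sequence the insert in the positives, and freeze two confirmed clones for the class.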